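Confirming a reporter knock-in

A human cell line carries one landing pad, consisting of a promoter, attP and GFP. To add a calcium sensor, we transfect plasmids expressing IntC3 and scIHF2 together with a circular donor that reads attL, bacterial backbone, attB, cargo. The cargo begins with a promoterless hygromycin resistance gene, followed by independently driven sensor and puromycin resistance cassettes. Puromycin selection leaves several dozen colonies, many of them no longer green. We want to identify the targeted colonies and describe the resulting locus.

Begin with a map in which the donor enters through attL. Although attB is the natural partner of attP, IntC3 tends to choose attL when a donor offers both, and it inserts the entire plasmid without first removing the backbone. A screen for attB junctions alone can therefore reject every targeted colony.

First, open the donor circle at attL, align it with the genomic attP, and read all the way around. The arm exchange is POP′ × BOP′ → POP′ + BOP′, so no attR forms:

flank – pad promoter – attP – backbone – unused attB – cargo – attL – GFP – flank.

Second, check the selection. The backbone separates the hygromycin gene from the pad promoter, so hygromycin could kill targeted cells. Keep using puromycin. Neither survival nor loss of GFP identifies the route, and perhaps only a third of colonies with both traits will prove targeted.

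Third, draw the competing products and run their junction PCRs in parallel.

| Product | Pair the pad promoter primer with | Pair the GFP primer with |
|---|---|---|
| Whole donor through attL | Backbone start | Cargo end |
| Whole donor through attB | Cargo start | Backbone end |
| Backbone-free circle | Cargo start | Cargo end |

Fourth, subclone the positives and sequence both junctions. Verify the internal order by PCR, and check copy number with a Southern fragment that extends into the genomic flank.

Finally, decide whether this structure suits the experiment. Removing the backbone requires a separate, verified step, such as Cre excision between loxP sites built into the donor. If entry through attB is essential, use a donor without attL.

The preference is unexplained, and the evidence is limited to selected cells at one locus. Repeat the parallel screen whenever the integrase variant, target site or cofactor conditions change.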